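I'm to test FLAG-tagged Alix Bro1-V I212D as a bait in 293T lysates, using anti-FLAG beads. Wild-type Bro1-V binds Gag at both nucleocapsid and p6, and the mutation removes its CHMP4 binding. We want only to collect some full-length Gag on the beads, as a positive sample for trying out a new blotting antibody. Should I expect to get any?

Most people would ask whether the mutation spoils antibody capture, but the beads recognise the tag, which is unchanged.

More interesting is that two routes lead to one band. When either suffices, losing one goes unseen, much as bacteria engineered to insert phosphoserine can make plenty of full-length protein by inserting ordinary amino acids instead. That happens here: I212D loses detectable nucleocapsid binding while p6 keeps Gag attached. Anyone using the band to blame lost inhibition of particle release on CHMP4 alone would be misled.

But the mistake requires a claim about which contacts survive, and I'm making none. Gag collected through p6 is still Gag, and will serve for trying the antibody. I expect a band, so I'll run the ordinary pull-down with full-length Gag, keep the usual input and no-bait samples, and blot the eluate.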